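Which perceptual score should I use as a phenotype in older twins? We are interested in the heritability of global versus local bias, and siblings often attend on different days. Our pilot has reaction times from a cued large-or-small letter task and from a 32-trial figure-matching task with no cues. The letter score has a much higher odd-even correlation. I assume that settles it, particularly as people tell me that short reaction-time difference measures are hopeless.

It does not settle it, and a return visit could flip your ranking. A phenotype needs to persist, which you can express as:

retest ≈ stability × √(R₁ × R₂)

Each R is 2h/(1+h), using that visit's odd-even correlation h. Stability is how well noise-free scores would correlate between visits. Your pilot says nothing about that term, and it is where these tasks differ. For cued letters it is only about 0.3-0.5, so expect retest around 0.3-0.4 even from a long, internally consistent version. Uncued matching can retest near 0.7, so subtracting reaction times is not inherently hopeless.

Also, h from 32 trials in a modest sample is very uncertain. Neither it nor R gives you a dependable ceiling.

I would provisionally choose matching, scored as median correct local minus global time. The evidence is sparse and comes from young adults, so retest some older participants on both tasks, and bootstrap the correlations by resampling whole twin pairs. Avoid averaging the two scores, as they appear almost unrelated.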